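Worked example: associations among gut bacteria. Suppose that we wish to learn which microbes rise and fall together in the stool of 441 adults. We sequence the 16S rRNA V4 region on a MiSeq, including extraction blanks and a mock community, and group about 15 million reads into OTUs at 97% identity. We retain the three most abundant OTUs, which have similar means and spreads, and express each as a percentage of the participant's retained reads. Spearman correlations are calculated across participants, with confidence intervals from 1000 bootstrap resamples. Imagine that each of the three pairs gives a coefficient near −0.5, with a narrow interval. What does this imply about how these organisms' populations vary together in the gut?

The obvious reading is that the three organisms oppose one another, perhaps by competing, so that when one flourishes the others decline. The narrow intervals seem to make this convincing.

However, we have forced their percentages to total 100 in every participant. Could that alone produce correlations this strong? For three shares with a fixed sum and equal variances, each pairwise Pearson correlation must be exactly −0.5, and Spearman coefficients will usually be close. Three populations varying independently would give this result, as would three that largely rise and fall together, because dividing by their total removes the shared change. Bootstrapping merely reproduces the constraint in each resample, and neither blanks nor a mock community can correct it.

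To learn about the populations, we need absolute abundances, for example by scaling each OTU's share of all reads to total bacterial load per gram, measured by qPCR or flow cytometry. The coefficients we have are what the arithmetic predicts, and they do not tell us whether these organisms vary together, inversely or independently.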